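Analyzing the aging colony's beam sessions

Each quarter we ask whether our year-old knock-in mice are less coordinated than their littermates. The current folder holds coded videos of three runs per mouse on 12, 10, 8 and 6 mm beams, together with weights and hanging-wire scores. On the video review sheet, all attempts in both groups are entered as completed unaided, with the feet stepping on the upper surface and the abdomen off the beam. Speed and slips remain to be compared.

A mouse that switches to crawling can sometimes match a walker's time despite being impaired. That problem requires a change in how animals cross, and the review sheet shows that every attempt in this set was walked. With no crawls or failures at any diameter, use the standard time and slip analysis.

1. State in the report that all trials were walked. This tells readers that the measurements describe the same behavior in both groups. Further style scoring would add little.

2. Time the middle 70 cm of each coded video. A fixed stretch keeps pauses at the start and at the goal box out of the measurement.

3. Count hindlimb slips along that same length before unblinding. Borderline slips take judgment, and knowing the genotype can sway it.

4. Reduce each animal's runs to a mean time and a slip total per beam. The mouse is the experimental unit, so treating runs as independent would overstate precision.

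5. Compare genotypes with a repeated-measures model for time and a corresponding count model for slips. Use a cutoff of 0.0125 for tests at single diameters, because there are four of them.

6. Show results for the whole series, and confirm that the narrow beams challenged the controls. Results differ between laboratories, with some deficits appearing at intermediate widths and others only at the narrowest, so check which are informative in this colony.

7. Review weights and hanging-wire scores, since heavy or weak mice may cross poorly for other reasons. Confirm any difference with a separate gait assay.

8. Interpret the outcome directly. Slower crossings or extra slips that survive those checks support a coordination deficit. Similar values on demanding beams mean that no impairment was detected. Read the new review sheet next quarter, as the animals may cross differently with age.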